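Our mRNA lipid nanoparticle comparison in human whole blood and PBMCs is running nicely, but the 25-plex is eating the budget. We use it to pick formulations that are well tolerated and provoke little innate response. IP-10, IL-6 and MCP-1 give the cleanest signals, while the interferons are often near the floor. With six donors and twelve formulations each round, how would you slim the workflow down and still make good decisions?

I would cut to IP-10, IL-6, MCP-1 and IL-1β, and keep all six donors, since donor variation is usually your largest uncertainty. IP-10 covers the interferon response, while IL-1β catches inflammasome activation by ionisable lipids.

1. Re-rank your previous rounds using only those four. If you would have picked the same formulations, switch, and otherwise add back the analyte that changed the decision.
2. Screen in whole blood alone, at two doses and one time point, around 24 hours. Save PBMCs for finalists.
3. Include buffer, a benchmark LNP and a positive control such as R848 for each donor. Pool duplicate culture wells for assay, and freeze spare plasma.
4. Rank by log fold change against the benchmark within each donor, flagging any formulation that provokes one donor strongly.
5. Run the 25-plex only on the best two or three, adding a 6-hour sample for early cytokines.

A small custom bead panel is usually the economical choice, although ELISAs may win if you have more time than money.

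Before calling a formulation quiet, confirm that it expresses its mRNA, because poor delivery also looks well tolerated. Check finalists for complement activation too, which cytokine panels miss. Measure sC5b-9 after 30 to 60 minutes in hirudin-anticoagulated blood, as EDTA blocks complement and heparin distorts it.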